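An ApoE immunoblot is meant to show how much of this lipid carrier a sample contains. However, the antibody WUE-4 responds weakly to ApoE bearing sialic acids, possibly because these sugars cover its site. Removing them raises the signal. In general, binding reports only the accessible share of a target.

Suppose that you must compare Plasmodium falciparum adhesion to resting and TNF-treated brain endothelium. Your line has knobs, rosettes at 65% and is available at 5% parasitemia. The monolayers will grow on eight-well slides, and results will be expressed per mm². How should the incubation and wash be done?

Again the target carries attachments that could block recognition and depress the reading. Match the parts:

| Role | Blot | Adhesion assay |
|---|---|---|
| Target | ApoE | Parasite adhesin |
| Detector | Antibody | Endothelium |
| Suspected cover | Sugars | Uninfected red cells |

With mature parasites, both counts could sit at background, concealing any TNF effect. The remedies differ, though, because purifying mature infected cells away from their partners makes them aggregate with each other.

**Start before rosettes form.** Add 500 µL of unpurified, synchronized rings per well at 1% hematocrit, without heparin, and coculture overnight to the trophozoite stage.

**Protect the weak adhesion.** Rest the slide upside down on supports in warm, bicarbonate-free RPMI for 30 minutes, then fix and count.

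**Check your own line.** Findings differ among labs, so compare ring and trophozoite starts, including binding and nonbinding nonrosetting controls, with identical washes.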